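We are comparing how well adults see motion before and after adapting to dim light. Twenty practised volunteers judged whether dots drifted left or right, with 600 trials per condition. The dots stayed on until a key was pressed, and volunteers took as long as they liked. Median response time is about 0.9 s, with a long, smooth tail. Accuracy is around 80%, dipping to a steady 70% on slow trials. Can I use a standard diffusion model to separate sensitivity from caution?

Yes. The standard model can mislead when people learn that a response window is about to close. They may then lower their evidence requirement, even without a penalty, so that they rarely miss the deadline and accuracy sinks to about chance as it arrives. Your volunteers had unlimited time, so there was no deadline to anticipate. Fixed bounds are the appropriate starting point, and you should proceed as usual.

1. Remove anticipations and obvious interruptions by the same rule in both conditions. Retain the genuine slow responses, which help constrain the fit.

2. Fit each volunteer's choices and response times jointly by maximum likelihood. Estimate drift rate, boundary separation and non-decision time for each condition. Put the starting point midway unless the volunteer favours one side.

3. Include trial-to-trial drift variability. Trials with weak drift tend to be both slow and wrong, which accounts for a modest dip that levels off above chance. A dip alone is no reason to infer growing urgency.

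4. Simulate data from the fitted parameters and refit them, to confirm that your trial count lets you tell changes in drift from changes in boundary.

5. Overlay predicted and observed response time quantiles for correct and wrong answers, along with accuracy across response time.

6. Compare conditions within volunteers, reporting paired differences with confidence intervals. Read drift rate as sensitivity and boundary separation as caution. Report non-decision time too, because light adaptation can alter sensory delays.

Findings on whether people hold their bounds constant are mixed, so look closely at the slow tail in step 5. Reconsider the model if it predicts many more very slow responses, or clearly better late accuracy, than you observe. Nothing you describe suggests either failure, and there is no reason to force your curve down to 50%.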